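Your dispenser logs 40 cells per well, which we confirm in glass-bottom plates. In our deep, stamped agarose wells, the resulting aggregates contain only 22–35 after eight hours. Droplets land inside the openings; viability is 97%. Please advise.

The missing cells are most likely lodged on the agarose walls. Your glass-bottom counts support correct dispensing, but withdrawing a stamp can leave ridges and tears that hold cells for days, even though agarose is non-adhesive.

Dispense fluorescently labeled cells into several wells and image from rim to plastic, immediately and at eight hours. Then match what you see to these cases:

1. If cells remain on the walls, prefill the wells with medium, remove bubbles and centrifuge at 100 to 200 g for two to three minutes after dispensing. For persistent trapping, try a tapered or shallower stamp, or avoid demolding by letting the agarose set under a fine jet of filtered air. Polishing or coating alone may not help, since withdrawal can still damage the gel.
2. If cells lie in cracks or beneath the gel, stamping has damaged the floor. Cast 2% agarose around the stamp, leave at least 0.5 mm underneath, and chill and wet the gel before withdrawing slowly.
3. If all 40 reach the floor and none remain outside the aggregate, you are probably undercounting after compaction. Count nuclei in a confocal stack, since dissociation loses cells at this scale.
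4. If loose cells surround the aggregate, allow 24 hours or use a rounded or conical floor to bring them together.

Please avoid raising the dispensed number to compensate, as the variation would remain, and report the dispensed and measured starting counts separately. Should the shortfall persist, round-bottom ultra-low-attachment plates are the simplest alternative, and are worth including as a control in this test.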